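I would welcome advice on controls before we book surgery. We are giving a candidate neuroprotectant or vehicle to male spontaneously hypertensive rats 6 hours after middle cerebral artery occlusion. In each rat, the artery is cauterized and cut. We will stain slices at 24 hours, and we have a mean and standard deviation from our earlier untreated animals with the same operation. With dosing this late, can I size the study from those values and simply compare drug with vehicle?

Your arteries are cauterized and cut, so they stay closed in both groups, and your design is sound. The 6-hour mark would need extra care if it were a reopening time. In this strain, releasing a snare that late can give about 1.5 times the permanent infarct, even when earlier releases match it. Laboratories differ on that effect, so anyone restoring flow should check it in a pilot. Your injection cannot reopen a severed vessel, and permanently occluded vehicle rats are the right control.

Use your existing mean as the planning baseline, and choose the smallest reduction worth detecting. Allow about 16 × (SD / difference)² + 1 rats per group for 80 percent power at a two-sided 5 percent level, plus extras for exclusions.

Randomize to concurrent drug and vehicle groups with the same anesthesia and feeding. At 24 hours after occlusion, have a blinded reader sum (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Report the difference between group means with its confidence interval, and give swelling separately.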